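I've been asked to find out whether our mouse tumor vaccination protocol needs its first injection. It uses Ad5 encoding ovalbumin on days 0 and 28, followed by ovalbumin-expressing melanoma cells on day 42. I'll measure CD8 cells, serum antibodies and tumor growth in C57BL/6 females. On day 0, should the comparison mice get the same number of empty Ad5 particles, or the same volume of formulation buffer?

Matching particles looks more rigorous, but it means that the dummy treatment shows the animal something that the real treatment will later depend on. Animals remember foreign carriers, and a remembered carrier may be dealt with before its payload has had much effect. My control would then have a handicap of my own making.

Here the carrier is Ad5, and the vulnerable step is the day 28 dose. In mice, previous Ad5 usually cuts or eliminates antibody and CD8 responses to what the vector later encodes, and one exposure can be enough to weaken CD8 cells. Tumors might grow faster in those controls than after a true single vaccination. I'd credit the gap to priming and keep an injection that we may not need.

I can't be certain of the direction. Results are mixed between labs, and antibodies sometimes increase, as with fiber-displayed epitopes or the unexplained Friend virus case. I expect suppression, but I should measure it.

So buffer followed by vaccine will be my primary comparator, since that represents dropping the first dose. Empty Ad5 followed by vaccine stays as a separate arm, and buffer twice gives baseline tumor growth. Routes, dates and vector doses will match. I'll judge the prime by comparing two doses with buffer then vaccine. Then I'll compare the two singly vaccinated arms to get the vector's own effect, with a two-sided test and confidence interval for each of CD8 cells, log titers and tumor growth.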